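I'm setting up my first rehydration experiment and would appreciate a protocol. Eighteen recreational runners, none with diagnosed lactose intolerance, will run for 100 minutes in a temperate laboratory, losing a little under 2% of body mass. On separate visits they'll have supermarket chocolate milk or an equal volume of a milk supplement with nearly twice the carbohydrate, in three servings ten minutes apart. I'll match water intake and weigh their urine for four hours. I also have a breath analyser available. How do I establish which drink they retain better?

Add a stool record to those four hours, because urine alone could give you the wrong winner. Your runners will absorb the milk carbohydrate incompletely, despite having no diagnosis. Some may feel fine and others may have diarrhoea. The usual (intake − urine)/intake scores that lost water as retained, and your repeated visits cancel the error only if stool water is equal on both drinks.

1. Randomise the drink order and keep water intake matched, as you intend.

2. For every bowel movement during urine collection, record consistency and approximate mass. A pre-weighed disposable container makes this easy. Enter zero for anyone who does not go, so that a blank always means missing data.

3. Calculate each runner's difference in urine between drinks, and the corresponding difference in stool. Expect the supplement to give something like 130 ml less urine, along with more malabsorption. It may also give more stool, but evidence for that is thin, and your records must show whether it offsets the saving.

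4. If you use the analyser, provide meals low in fermentable carbohydrate for the preceding 24 hours and throughout the trial. Record breath hydrogen and symptoms at baseline and every 30 minutes for four hours. A rise of more than 10 ppm signals malabsorption. It does not tell you how much water was lost, so it cannot replace step 2.

5. Ask about diarrhoea after people leave, since hydrogen peaks and symptoms increase around the third to fourth hour.

6. Report retention as an upper bound for any visit without a stool record.

Finally, compare the mean urine saving with the mean extra stool on the lower-urine drink. If the extra stool is small by comparison, name that drink the winner. If it rivals the saving, write that the ranking is unresolved, unless you can measure stool water and recalculate retention as (intake − urine − stool water)/intake.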